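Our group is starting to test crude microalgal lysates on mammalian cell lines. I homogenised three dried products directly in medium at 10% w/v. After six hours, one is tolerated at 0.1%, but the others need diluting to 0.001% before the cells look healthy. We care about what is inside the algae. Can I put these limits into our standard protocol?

Hold off until you have tested washed biomass. Your limits may largely describe soluble material on the powders, and the gap could shrink or vanish without it. It has to come off before homogenisation, while you can still pellet the algal contents inside whole cells.

1. Disperse each product, including the mild one, gently in isotonic medium at 10% w/v. Spin just hard enough to sediment it, collect the supernatant and repeat.
2. Replace the medium to the initial volume, disrupt with beads at 4°C, inspect for lysis and clarify lightly.
3. Run a tenfold series from 1% to 0.0001% beside unwashed lysate for your full exposure time, then refine it.
4. Include both supernatants at equivalent doses. Keep washing if the final one injures cells.
5. Compare protein and pigment between fractions, so that leakage isn't mistaken for improvement.
6. Adopt roughly half of each washed limit once viability is confirmed.

Cultivation salts are a plausible explanation, though an unverified one. The supernatant wells will show whether your own products carry anything harmful that washes off.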